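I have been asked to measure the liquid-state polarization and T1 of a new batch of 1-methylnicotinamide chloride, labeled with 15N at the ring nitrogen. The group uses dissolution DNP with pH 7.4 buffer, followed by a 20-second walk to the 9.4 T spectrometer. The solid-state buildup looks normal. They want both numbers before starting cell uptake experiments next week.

A ring label and a neutral walk make me pause. Plain nicotinamide loses nearly everything at low field under those conditions. Its lifetime keeps rising far above its pKa of 3.35, and it travels well in ordinary water at pH 12–13 without a protective additive or transfer magnet. D2O cannot rescue it at neutrality and can reduce its T1 and polarization in base.

But the suspected cause is proton exchange at an exposed ring nitrogen. Mine carries a methyl group, so it has no lone pair to accept a proton, and this compound survives neutral transfer. I will keep the group's buffer and proceed as follows.

1. I will polarize the usual preparation to its plateau and record the solid-state signal.
2. While it builds, I will tune, shim and calibrate the 15N pulse on a matching sample.
3. I will dissolve at pH 7.4, carry the tube over and note the actual delay.
4. I will acquire a series with a small flip angle α and fixed repetition time TR.
5. I will fit the integrals to an exponential to obtain T1obs, then remove the pulse losses using 1/T1 = 1/T1obs + ln(cos α)/TR.
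6. I will record a fully relaxed thermal reference. The enhancement is the first hyperpolarized integral divided by the thermal integral, corrected for scan count, gain and flip angle. Multiplying by the thermal polarization gives the polarization on arrival.
7. I will record the final pH and concentration, then repeat the run.

The evidence on these transfer losses is thin, and other laboratories report mixed results, so I want my own check. One shot with a longer wait outside the magnet will show how quickly this compound relaxes there. Unless that surprises me, I will report both numbers from the standard neutral procedure.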